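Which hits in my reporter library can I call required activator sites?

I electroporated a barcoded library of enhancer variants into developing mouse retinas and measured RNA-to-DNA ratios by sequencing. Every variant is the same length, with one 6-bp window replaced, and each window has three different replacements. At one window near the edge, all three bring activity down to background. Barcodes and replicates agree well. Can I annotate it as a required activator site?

Scanning data like yours come from altering a few bases while leaving their neighbors in place. A low ratio can therefore reflect a missing activator, or possibly a malformed local complex that disables an otherwise sufficient enhancer. All three replacements could share that defect, however reproducible the counts.

Add two nested truncations that remove the window and its surroundings, and run them with the wild type and your replacements. Deleting just six bases might reproduce the disruption. If truncations also lose activity, activating input is supported, though they remove other sites as well.

If they stay active, the remainder can manage without the site. To learn why, flip 50–80 bp around it, with and without a replacement, using two sets of breakpoints. A rescued mutant supports disruption as long as the unmutated flip works. How often this happens is unknown.

Before annotating the window as having no activator, especially if flipping fails, mutate neighboring sites singly and together with your replacement. Raised or recovered ratios suggest a repressor whose removal concealed the activator's loss.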